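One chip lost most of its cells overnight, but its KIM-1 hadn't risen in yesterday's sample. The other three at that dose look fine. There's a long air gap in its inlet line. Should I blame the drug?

Probably not. The air gap is the much likelier culprit. A bubble passing through the channel can strip off a monolayer, and one lodged in the line can stop flow and starve the cells. Sudden loss in one chip, with three healthy neighbours at the same dose, fits that well. Yesterday's flat KIM-1 fits too, although it can't clear the drug, because injury may have begun after sampling and KIM-1 doesn't always rise.

Photograph the line and channel before touching anything, then compare the overnight effluent volume with the other chips. A low volume points to interrupted flow, though a passing bubble can leave it normal. Sharply edged bare stretches beside healthy cells suggest stripping, whereas widespread rounding could be either starvation or toxicity. Check for an empty reservoir, a loose fitting or a pinched tube, and look for cloudy medium to exclude contamination. Save the effluent, but don't expect LDH to settle it, since cells killed by air release it as well.

Next, protect the remaining chips. Inspect every inlet, and if you find air, disconnect at the chip and prime it out so that it never crosses the cells. Reconnect droplet to droplet, top up the reservoirs and use medium warmed and equilibrated in the incubator overnight, because cold medium releases gas as it warms. If air returns in the same line, replace the connector or tubing, and add a bubble trap if the problem is widespread.

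If those checks support an air or flow fault, record this chip as a technical failure, report the exclusion and apply the same rule to controls. Its earlier samples are still usable provided flow was normal then. Carry on with the other three, with daily imaging, LDH and KIM-1. I would only start suspecting the drug if they deteriorate with air-free lines or losses cluster at higher doses, in which case repeat that dose with a couple of spare chips.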